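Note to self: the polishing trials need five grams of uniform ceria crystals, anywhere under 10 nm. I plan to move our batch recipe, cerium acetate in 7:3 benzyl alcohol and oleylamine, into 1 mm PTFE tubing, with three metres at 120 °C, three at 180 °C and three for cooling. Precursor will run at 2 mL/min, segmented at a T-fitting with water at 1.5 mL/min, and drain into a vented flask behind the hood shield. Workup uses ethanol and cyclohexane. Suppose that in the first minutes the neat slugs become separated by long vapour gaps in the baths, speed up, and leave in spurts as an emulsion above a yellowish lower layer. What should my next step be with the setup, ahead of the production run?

Each three-metre section holds about 2.4 mL, so at 3.5 mL/min I nominally get forty seconds per bath. With an open outlet, water should boil in both baths, which explains the gaps, acceleration and spurts. The real heating time will be much shorter, perhaps seconds. What matters is whether that spoils the ceria.

Short residence could leave precursor unconverted. However, hot water and oleylamine should hydrolyse cerium acetate quickly, and ceria is so insoluble that it tends to nucleate abundantly and grow slowly. Amine capping should restrain growth further. Uneven transit times therefore need not produce widely different sizes, and I can accept anything under 10 nm. The yellowish layer is compatible with oxidised cerium, though colour cannot establish that I have crystals.

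The emulsion is unsurprising with water and a fatty amine, and ethanol should break it. Spurting could signal a blockage, but boiling already accounts for it, and nothing described suggests accumulating solids or falling throughput. The cooling section is returning liquid to a vented, shielded flask, so vapour has somewhere safe to go.

I could suppress boiling with back pressure, but water at 180 °C needs over ten bar, a demanding load for softened PTFE and its fittings, and a regulator could clog with particles. Replacing the water would remove something that probably drives the fast reaction. Neither change is justified by untidy flow alone, before I have looked at what it makes.

I will leave the setup unchanged and put one timed fraction through the usual workup. My two checks are electron microscopy, for crystallinity and size spread, and the ligand-corrected mass, to learn how long five grams will take. If those are satisfactory, production runs at the same settings. I am nearly certain the gaps are steam and moderately confident the crystals will be small and uniform enough, while the yield is the part I can least predict.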